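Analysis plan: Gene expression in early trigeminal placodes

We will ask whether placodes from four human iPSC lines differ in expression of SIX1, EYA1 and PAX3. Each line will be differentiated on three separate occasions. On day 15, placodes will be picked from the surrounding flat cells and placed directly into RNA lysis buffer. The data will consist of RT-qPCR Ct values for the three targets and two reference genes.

Picking will proceed as planned. Separating placodes from flat cells matters when they are subsequently matured into neurons, which then lose CGRP, so cultures intended for release assays are replated whole. Our samples are lysed immediately and have no opportunity to change fate. Including the surrounding cells would only dilute the placode RNA.

We will average technical replicates and calculate ΔCt as target Ct minus mean reference Ct. Lines will be compared by analysis of variance, treating each differentiation as one replicate and correcting for testing three genes.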